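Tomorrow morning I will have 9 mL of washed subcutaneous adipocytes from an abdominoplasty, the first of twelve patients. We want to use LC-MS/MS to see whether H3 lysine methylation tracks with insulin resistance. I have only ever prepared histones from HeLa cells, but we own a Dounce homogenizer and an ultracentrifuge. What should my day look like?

The customary protocol starts by collecting nuclei, but with adipocytes that can sacrifice most of your histone. Skip it. Homogenize the drained cells immediately in 0.33 M sulfuric acid, trying 9 mL. Only then take off the fat, after a 10-minute spin at 250 × g. Resuspend the sediment in the remaining liquid and rotate for two hours, then ultracentrifuge for one hour at 100,000 × g, both at 4°C. Bring the supernatant to 25% trichloroacetic acid. Validation is limited, so check H3 recovery against a matching amount of unextracted cells by immunoblot.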